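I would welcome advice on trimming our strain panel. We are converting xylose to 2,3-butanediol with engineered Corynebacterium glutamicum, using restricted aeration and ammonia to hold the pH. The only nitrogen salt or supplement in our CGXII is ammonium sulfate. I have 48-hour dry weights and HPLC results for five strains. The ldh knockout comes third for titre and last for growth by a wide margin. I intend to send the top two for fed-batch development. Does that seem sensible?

That cut could remove your best producer. In urea-free CGXII, an ldh knockout can lose about half its growth, and urea can bring it back. What looks like an unavoidable redox penalty may thus be correctable.

First, rerank the panel by dividing each 48-hour titre by its dry weight. Keep the raw titres alongside, since sparse cultures can look deceptively good.

If the knockout ranks well, set up four replicated conditions: parent and knockout, each in your present medium and in that medium plus 5 g/L filter-sterilised urea. Should you have room for just one knockout run, include urea. Match stirrer speed, gas flow and volume, because zero dissolved oxygen does not imply equal supply. Keep acid available for early alkalinisation.

Look for growth and sugar uptake approaching the parent's while a product advantage remains. The evidence comes from a different product made on glucose, so treat this as a real test.

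Then give both strains the successful medium in fed-batch and select on titre, yield and volumetric productivity. Expect a smaller lead than the ratios suggested, and recheck acetate and succinate.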